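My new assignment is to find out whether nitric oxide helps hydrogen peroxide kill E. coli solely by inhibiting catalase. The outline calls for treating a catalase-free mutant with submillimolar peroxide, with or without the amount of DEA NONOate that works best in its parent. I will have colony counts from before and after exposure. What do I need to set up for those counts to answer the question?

The donor dose comes from the parent, although the peroxide has been adjusted for the mutant. That invites a false negative. Without catalase, cells in buffered LB with 0.5 mM H2O2 are sensitized by 0.06 mM donor but not by 0.6 mM, the better dose in wild type. Nobody has settled why.

I'll test no donor, the parental dose and a tenth of it, with donor-only controls. Sensitization means combined survival falls below the multiplied single-agent fractions by more than replicate scatter. If only the tenth sensitizes, catalase isn't the sole target, and I'll continue at that dose.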